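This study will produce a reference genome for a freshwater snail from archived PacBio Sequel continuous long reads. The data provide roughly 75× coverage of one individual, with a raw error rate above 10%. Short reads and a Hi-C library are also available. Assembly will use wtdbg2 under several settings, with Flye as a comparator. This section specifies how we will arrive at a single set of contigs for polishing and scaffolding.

Like noisy Nanopore reads, these reads contain many insertion and deletion errors. Ordinary and homopolymer-compressed seeds may therefore detect different overlaps and assemble different genes, which ranking by total score would conceal.

We will run wtdbg2 with `-x sq`, once adding `-p 0 -k 17` and once `-p 19 -k 0`. Neither output will be discarded until identical BUSCO searches have been compared gene by gene. The approximate maximum gain is the count complete only in the weaker assembly divided by the count searched. Whole-assembly alignment will identify bridged breaks.

Where the weaker assembly contributes genes or joins, quickmerge will combine the pair, with the more complete as query, `-ml 10000`, and `-l` near its partner's N50.

The limited evidence for merging comes from Nanopore data, so the benefit must be verified here. At matched polishing stages, the merge must exceed both inputs in completeness and contiguity, retain a plausible size and add little duplication. Flye's assembly will be used if it is better.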